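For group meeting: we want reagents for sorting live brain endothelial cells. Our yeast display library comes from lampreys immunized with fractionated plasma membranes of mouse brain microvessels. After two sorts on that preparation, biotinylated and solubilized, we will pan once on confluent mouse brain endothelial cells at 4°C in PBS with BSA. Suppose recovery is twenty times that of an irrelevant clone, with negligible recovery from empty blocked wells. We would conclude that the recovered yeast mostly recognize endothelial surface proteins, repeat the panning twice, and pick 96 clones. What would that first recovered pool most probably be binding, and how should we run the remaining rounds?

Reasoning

Brain microvessels are wrapped in basement membrane, and some of it is likely to accompany their plasma membranes through fractionation. The lampreys therefore probably saw laminin, collagen IV and proteoglycans alongside membrane proteins. Biotinylation labels these too, so although solubilization loses some insoluble matrix, the two sorts need not have removed its binders.

The yeast then settle on a confluent culture that has been depositing its own matrix for days. Much lies beneath the cells, but some is accessible between them, and cold PBS washes can expose more as cells retract, particularly without calcium. Matrix is abundant and firmly anchored, which favours multivalent yeast during washing. Yeast attached to scarce membrane proteins, or to cells that lift, are more easily lost.

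The empty wells make plastic and BSA binding unlikely, and the irrelevant clone argues against general yeast stickiness. Internalization should be negligible at 4°C. However, neither control distinguishes cells from what they secrete, so twentyfold recovery shows specific binding without locating it. Lamprey receptors also often recognize glycans, though a cell surface glycan could still serve for sorting.

The first pool is therefore likely to be rich in extracellular matrix binders, quite possibly a majority, with true surface binders mixed in. The proportion is uncertain, but two identical rounds would probably reinforce the bias and yield reagents that stain vessels well but dissociated cells poorly.

For both remaining rounds, first deplete the pool on decellularized matrix from the same cultures, then select the unbound yeast on live endothelial cells in suspension. Pick the 96 clones afterwards, and accept them on selective staining of live endothelium in brain freshly dissociated by the intended sorting protocol.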